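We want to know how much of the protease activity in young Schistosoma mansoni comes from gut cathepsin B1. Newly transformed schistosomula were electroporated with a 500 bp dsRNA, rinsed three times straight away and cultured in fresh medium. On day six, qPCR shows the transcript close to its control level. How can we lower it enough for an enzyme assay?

Most people would raise the voltage. But knockdown reflects uptake during the pulse plus uptake afterwards, and the latter dominates, probably because these larvae start swallowing almost immediately. Rinsing removes that supply, leaving at most about 15% knockdown for gut transcripts and about half for tegument transcripts. Soaking alone should exceed 75% for both.

It follows that you can drop the pulse. Keep about 400 worms in 1 ml containing 30 µg/ml dsRNA for six days. Laboratories report mixed results, so check this against your rinsed protocol, giving each an irrelevant-dsRNA control.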